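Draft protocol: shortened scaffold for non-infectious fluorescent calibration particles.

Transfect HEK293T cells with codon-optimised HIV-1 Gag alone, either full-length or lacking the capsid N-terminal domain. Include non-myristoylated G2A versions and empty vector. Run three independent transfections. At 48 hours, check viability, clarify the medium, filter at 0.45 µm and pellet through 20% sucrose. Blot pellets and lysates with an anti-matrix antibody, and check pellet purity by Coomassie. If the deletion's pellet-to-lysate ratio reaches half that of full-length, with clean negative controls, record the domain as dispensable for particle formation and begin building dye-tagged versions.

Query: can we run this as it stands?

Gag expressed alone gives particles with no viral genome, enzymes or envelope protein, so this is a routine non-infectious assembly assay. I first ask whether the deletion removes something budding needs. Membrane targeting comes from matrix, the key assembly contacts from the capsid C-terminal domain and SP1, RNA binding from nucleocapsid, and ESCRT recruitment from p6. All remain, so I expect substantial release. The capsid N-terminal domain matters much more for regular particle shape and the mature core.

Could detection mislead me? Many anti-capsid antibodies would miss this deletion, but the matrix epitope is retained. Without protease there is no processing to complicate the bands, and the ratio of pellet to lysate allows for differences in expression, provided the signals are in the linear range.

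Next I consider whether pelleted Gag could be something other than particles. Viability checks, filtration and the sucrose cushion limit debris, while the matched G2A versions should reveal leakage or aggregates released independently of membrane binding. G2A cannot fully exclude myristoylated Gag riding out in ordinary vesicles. Would that have to be a faint signal? Not necessarily. The deletion still binds membrane and clusters, so it could pile up in patches and be shed on fragments that pass the filter and cushion. It could then give a strong band, even on Coomassie, with no recognisable particles at all. Nothing in the draft examines structure. Pelleting would be fine for comparing constructs already known to assemble, but assembly is the very question here.

So I would not run it as it stands. Fix producer cells at the 48 hour harvest and examine thin sections by electron microscopy, with full-length Gag alongside, which should show dense spherical shells roughly 100 nm across.

Spherical buds and free particles from the deletion would justify building the tagged versions. Broad, dense membrane patches alone would suggest failed assembly despite release. In that case, image the pellet too, since sections can miss rare particles. Until then, record only that the deletion is released in pelletable form, with particle formation undetermined.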